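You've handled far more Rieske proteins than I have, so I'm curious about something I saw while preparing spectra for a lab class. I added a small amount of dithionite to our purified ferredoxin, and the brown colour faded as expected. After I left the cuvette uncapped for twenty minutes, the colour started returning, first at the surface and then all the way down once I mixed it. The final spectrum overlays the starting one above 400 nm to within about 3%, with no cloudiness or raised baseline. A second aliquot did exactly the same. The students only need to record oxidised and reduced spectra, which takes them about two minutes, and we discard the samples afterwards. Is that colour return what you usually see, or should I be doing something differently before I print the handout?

That colour return is normal for a Rieske ferredoxin, and you can print the handout without changing the procedure. Oxygen entering at the surface first uses up the excess dithionite and then reoxidises the cluster, which is why the brown appears at the top and spreads on mixing. Recovery to within 3%, twice and without cloudiness, shows that the cluster came through essentially intact.

Two minutes leaves the students a comfortable margin. If they aren't already there, these instructions would help:

1. After adding dithionite, cap the cuvette, invert it gently once or twice and scan straight away.
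2. Compare the spectra above 400 nm, because dithionite absorbs strongly around 315 nm.
3. If the brown returns before you have scanned, add a little more dithionite.

On the day, make the dithionite solution in buffer just before the class and keep it tightly capped, since it goes off quickly in air. For a long session, have a few dry portions weighed out and ready to dissolve.

If there is time, let the students shake air into their samples before discarding them and explain why the colour comes back. It makes a nice demonstration that an electron carrier works reversibly.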